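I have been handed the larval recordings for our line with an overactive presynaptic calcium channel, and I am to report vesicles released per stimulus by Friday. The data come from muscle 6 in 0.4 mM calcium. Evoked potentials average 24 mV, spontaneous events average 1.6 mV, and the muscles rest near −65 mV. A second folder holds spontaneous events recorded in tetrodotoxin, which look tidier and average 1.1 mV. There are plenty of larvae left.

Dividing 24 by 1.6 assumes that each mini is one vesicle, and in a terminal this excitable that could halve my answer. The tetrodotoxin folder won't rescue me. Minis can stay inflated after the giants disappear, probably because vesicles still fuse together. Calcium-free saline and medians have the same weakness.

I need quantal size, q, from evoked release. I'll omit tetrodotoxin, start at 0.14 mM calcium and go down until about 80% of stimuli fail, when roughly nine successes in ten should be single vesicles. Controls get their own titration, since the mutant may need 0.1 mM or less. I'll stimulate well above threshold, collect about 100 successes at the expected latency, and take q from the first histogram peak above the failures.

Then vesicles per stimulus are m = V/[q(1 − V/D)], with V = 24 mV and D the reversal potential minus rest. Resting potential and input resistance must be comparable between salines.

The multivesicular explanation is indirect, so I'll lower calcium once more and confirm that my peak stays put.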